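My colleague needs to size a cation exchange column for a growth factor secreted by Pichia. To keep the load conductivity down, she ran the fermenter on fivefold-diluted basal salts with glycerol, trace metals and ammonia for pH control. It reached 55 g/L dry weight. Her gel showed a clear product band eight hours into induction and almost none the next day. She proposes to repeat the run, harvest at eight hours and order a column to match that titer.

Hold the order, because that titer is an unreliable basis for sizing. The vanishing band points to proteolysis, which in this medium can arrive suddenly and take everything, possibly earlier next time. Diluting the salts removes about four fifths of the starting ammonium, and pH control need not replace it.

Repeat the run with 5 g/L ammonium chloride added before pH adjustment and inoculation. The starvation mechanism is unproven, so confirm stability on reducing gels every few hours. Then size the column from the intact yield, allowing for dilution or diafiltration because the supplement initially adds roughly 12 mS/cm.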